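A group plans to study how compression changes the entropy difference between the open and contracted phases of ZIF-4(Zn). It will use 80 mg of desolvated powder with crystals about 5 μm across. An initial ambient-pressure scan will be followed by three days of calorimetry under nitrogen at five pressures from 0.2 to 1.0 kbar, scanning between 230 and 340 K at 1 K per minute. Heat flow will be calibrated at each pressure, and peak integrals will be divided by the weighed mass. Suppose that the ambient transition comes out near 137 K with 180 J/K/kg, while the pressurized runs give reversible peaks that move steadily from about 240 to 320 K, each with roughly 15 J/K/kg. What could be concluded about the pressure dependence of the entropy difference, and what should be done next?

The tempting reading is that compression cuts the entropy difference twelvefold (180/15), but that requires both measurements to describe the same transition in the same material.

Calibration at each pressure makes instrument error unlikely. Progressive amorphisation fits poorly with reversible peaks of constant size, although an initial loss of active material remains possible. That loss would not readily explain the temperatures, however. Your pressurized slope is (320 − 240)/0.8 = 100 K/kbar, which extrapolates to 240 − 0.2 × 100 = 220 K at ambient pressure, far above 137 K.

The weaker assumption is that nitrogen only squeezes the crystals. ZIF-4 can adsorb nitrogen, and slow scans of 5 μm crystals in dense gas give it ample opportunity. Desolvation establishes only that the pores started empty. Nitrogen inside could limit contraction or create a different transition, while gas exchange would contribute its own heat. All of this could be reversible and shift smoothly with pressure.

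The Clapeyron relation adds to the suspicion. Your slope, equal to 10⁻⁶ K/Pa, implies a volume change of 15 × 10⁻⁶ m³/kg, or 0.015 cm³/g. Empty ZIF-4 contracts by roughly a fifth of 0.8 cm³/g, or 0.16 cm³/g.

I would therefore conclude nothing yet about the empty framework's entropy difference under compression. I think it likely, though unproven, that these peaks belong to nitrogen-loaded ZIF-4.

Next, repeat the calorimetry on fresh powder sealed under vacuum in a deformable, gas-tight capsule, such as indium, that transmits pressure while excluding nitrogen. Extend the scans down to about 120 K, because the empty framework's estimated slope is 0.00016/180 ≈ 9 × 10⁻⁷ K/Pa, or 90 K/kbar, putting its transition near 137 + 90 = 227 K even at 1 kbar. I expect much larger peaks, mostly below your present window.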